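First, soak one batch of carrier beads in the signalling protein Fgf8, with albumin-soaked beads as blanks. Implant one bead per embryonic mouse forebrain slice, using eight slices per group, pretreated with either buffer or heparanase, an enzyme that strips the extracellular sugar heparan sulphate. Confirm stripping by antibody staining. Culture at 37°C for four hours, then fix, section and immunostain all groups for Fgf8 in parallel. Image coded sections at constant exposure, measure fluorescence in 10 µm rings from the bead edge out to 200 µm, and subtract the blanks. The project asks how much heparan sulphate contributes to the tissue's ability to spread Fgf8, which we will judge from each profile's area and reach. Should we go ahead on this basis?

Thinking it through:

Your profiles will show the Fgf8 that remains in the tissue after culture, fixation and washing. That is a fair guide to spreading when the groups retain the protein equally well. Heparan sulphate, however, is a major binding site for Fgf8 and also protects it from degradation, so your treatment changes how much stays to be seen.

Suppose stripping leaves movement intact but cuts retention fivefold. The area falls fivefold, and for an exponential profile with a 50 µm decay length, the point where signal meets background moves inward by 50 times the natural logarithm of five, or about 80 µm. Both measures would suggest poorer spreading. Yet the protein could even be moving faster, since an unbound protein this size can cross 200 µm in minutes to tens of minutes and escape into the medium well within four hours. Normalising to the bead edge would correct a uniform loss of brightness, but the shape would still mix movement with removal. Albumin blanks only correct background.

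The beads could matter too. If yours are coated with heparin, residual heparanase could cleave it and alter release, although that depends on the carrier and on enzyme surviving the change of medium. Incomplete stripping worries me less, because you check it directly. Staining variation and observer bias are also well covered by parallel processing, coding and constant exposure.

Yet the beads could diverge even with no enzyme left over. They carry a limited amount of Fgf8, and the same escape and degradation that would dim stripped tissue might also drain the bead sitting in it. By four hours you could be comparing a well-supplied slice with a poorly supplied one, so even a conclusion about retention would be unsafe. Whether this happens within hours depends on release and loss rates that your protocol does not reveal. Fortunately, the bead appears in your stained sections, so you can look directly.

Go ahead only after adding one-hour and two-hour fixations and a measurement of each bead's outer edge, taken below saturation with identical settings. Base the comparison on times when both groups' beads are equally bright, and treat later differences as a mixture of source and tissue effects. Fit the decay of each profile as well, since reach depends on brightness. I cannot be sure that the beads will run down, but the risk is serious enough to justify the extra slices.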